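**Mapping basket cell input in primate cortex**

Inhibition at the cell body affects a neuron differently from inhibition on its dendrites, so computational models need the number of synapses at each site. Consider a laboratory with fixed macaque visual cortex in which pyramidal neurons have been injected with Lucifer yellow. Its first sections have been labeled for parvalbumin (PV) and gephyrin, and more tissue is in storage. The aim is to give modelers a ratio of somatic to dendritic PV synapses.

A real PV synapse need not contain detectable gephyrin, and the likelihood depends on location. Mouse neocortex suggests losses of around one in ten on dendrites, rising to between one in five and one in three on somata. A gephyrin requirement consequently understates somatic input. The evidence is limited, and primate tissue needs its own calibration.

Synapses should instead be defined by a presynaptic protein paired with a receptor. Label the stored tissue for PV, VGAT and GABA-A receptor α1, considering γ2 where subunits vary. A qualifying bouton contains PV and VGAT, touches the injected neuron, and apposes a receptor punctum on its membrane in three dimensions, initially with edges no more than 0.15 µm apart. Test several thresholds above background. Gephyrin status is descriptive only.

Calibrate each compartment separately. A shifted receptor image estimates the false positives, F. Independently identified synapses, preferably from electron microscopy, give the fraction detected, p. A raw count N then becomes (N − F)/p. Form the ratio from these corrected values, and publish each cell's total and receptor-confirmed contacts with it.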